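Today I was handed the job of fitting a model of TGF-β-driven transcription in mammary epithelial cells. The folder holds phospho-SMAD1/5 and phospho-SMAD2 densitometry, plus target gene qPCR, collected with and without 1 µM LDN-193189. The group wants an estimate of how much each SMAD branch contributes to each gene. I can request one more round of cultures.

Most people would start by setting SMAD1/5 activity to zero in the drug-treated samples. That works for BMP stimulation, but with TGF-β some phosphorylation survives, so I could underestimate this branch. Perhaps inactive ACVR1 still positions SMAD1/5 beside TGFBR1.

I'll request cultures with 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542 to remove the rest. For each phosphoprotein, I'll compute (inhibited − unstimulated) / (TGF-β alone − unstimulated) from normalized peak intensities. My branch-off condition will be the lowest dose giving roughly zero for SMAD1/5 and close to one for SMAD2.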